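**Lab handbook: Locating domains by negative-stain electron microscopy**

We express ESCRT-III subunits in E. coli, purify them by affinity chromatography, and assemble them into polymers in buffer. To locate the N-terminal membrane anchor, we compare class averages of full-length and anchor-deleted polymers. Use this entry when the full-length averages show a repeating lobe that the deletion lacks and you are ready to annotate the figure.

The missing lobe could be the anchor or bacterial lipid attached to it. Lipid can survive purification, takes on the repeat of its binding sites, and leaves when those sites are deleted. Step 2 therefore matters most. Carryover is only a possibility for these polymers, and the procedures need validating on them.

1. **Inspect raw micrographs of each construct without added lipid.** Averaging hides merged or irregular lobes. Compare their size with the anchor's expected 1.2 nm³ per kDa, remembering that stain gives only rough dimensions.

2. **Extract every batch and a buffer blank with chloroform and methanol.** Run thin-layer chromatography against phosphatidylethanolamine, phosphatidylglycerol and cardiolipin standards, because a protein gel cannot rule these out. Assay for any detergent used, since it could also cluster.

3. **Measure phosphorus in the washed organic phase.** Whole-sample readings would include any nucleotide. Spike a parallel aliquot with lipid to find recovery, and use standards to find the detection limit. Calculate r as moles of phospholipid per mole of a defined protein unit, here one subunit.

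4. **Wash lipid-positive protein with CHAPS on the resin, before cleaving the tag.** This detergent can then be dialyzed away. Remeasure r and confirm normal assembly, because damaged protein could also lose its lobes.

5. **Make new grids before and after adding lipid back.** Lobes that leave intact polymers on washing and return with lipid strongly support a lipid assignment.

6. **Match lipid loads before any follow-up binding assay.** Aim for similar r values below the number of binding sites, and check whether washing shifts affinity, since occupied sites might distort the comparison.

Favor protein when sensitive assays are negative and the lobes have a constant size that fits the anchor. Annotate merging, anchor-dependent lobes as "putative co-purified lipid clusters" until you have chemical results.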